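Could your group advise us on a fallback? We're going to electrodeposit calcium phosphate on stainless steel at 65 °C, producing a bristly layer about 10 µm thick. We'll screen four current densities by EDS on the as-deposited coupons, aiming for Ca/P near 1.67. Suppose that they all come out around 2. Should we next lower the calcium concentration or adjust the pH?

Both changes would take the reading at its word, although it would come from a thicket of crystals and be calculated for a level solid. With such a mismatch, the route that each signal takes to the detector can alter the apparent composition. Tuning a process to that number builds the measurement error into the product.

Your bristles might absorb phosphorus X-rays disproportionately, so you could turn good apatite into a calcium-poor deposit while apparently improving it. Rough anodized coatings on titanium can read up to about 0.5 higher face-on than in section, and sections seem to match diffraction better. The cause there is unconfirmed, and whether your deposits behave likewise needs checking.

We would leave the bath alone until that's done. Collect thin-film diffraction patterns, then section a coupon from each condition, mount it in conductive resin and polish it. Confirm that the fragile outer edge survives, run three line scans at 12 kV, and average the outermost 2 µm without resin or voids. If the ratios fall and diffraction supports them, choose your current density from the sections. If they stay near 2, adjust the chemistry.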